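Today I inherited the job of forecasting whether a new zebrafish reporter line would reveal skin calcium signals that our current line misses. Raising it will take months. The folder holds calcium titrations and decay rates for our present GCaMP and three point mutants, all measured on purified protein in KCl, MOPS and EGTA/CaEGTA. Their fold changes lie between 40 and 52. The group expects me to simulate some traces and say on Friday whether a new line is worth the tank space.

Similar inputs will give me similar traces, and I would end up advising against the line. But these buffers contain no magnesium, and cytosol has around 0.5–1 mM free. Magnesium binds calmodulin and can increase the calcium-free signal severalfold with no change at saturation. Even proteins one residue apart can differ greatly in this, so the folder may conceal a clear winner. Adding resting calcium to my simulation would not uncover it.

First, I need new readings. I will match protein concentrations and measure each sensor without calcium and at saturation, both with and without 1 mM free Mg²⁺. I will calculate free ions with a chelator program, use cytosolic pH, and repeat at 0.5 and 2 mM to see whether the order changes.

Second, I will rank on R = Fsaturated/Fcalcium-free in magnesium. I will also take M, the baseline with magnesium over the baseline without. If only the baseline moves, the new R should equal the magnesium-free R divided by M.

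Third, I must redo Kd, the Hill coefficient n and the kinetics in magnesium, since competition can weaken apparent calcium binding.

Fourth, for resting calcium c, I will compute θ = cⁿ/(Kdⁿ + cⁿ) and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. That caps my simulated traces. Cells may deliver half of R − 1 or less, so I will emphasize ratios between sensors.

Fifth, I will compare saturated brightness, because an impressive ratio is little help if the sensor is too dim to image.

Sixth, I will express the finalists and our current sensor transiently in embryonic skin and compare responses to ionomycin and a physiological stimulus. The magnesium evidence comes from a few related proteins under narrow conditions, and I cannot assume a gain will carry into fish.

On Friday, I will recommend keeping all three mutants until those measurements are done.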